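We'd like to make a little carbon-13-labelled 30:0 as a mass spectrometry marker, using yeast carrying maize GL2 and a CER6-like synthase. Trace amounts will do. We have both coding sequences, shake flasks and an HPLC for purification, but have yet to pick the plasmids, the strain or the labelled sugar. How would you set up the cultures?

Low yield is the standard objection to making wax precursors in yeast, but you need only traces.

More important is that you want the last product of a series. Conditions that fill the earlier steps of a pathway needn't carry it to the end, so a protocol can look productive while supplying none of the final compound.

Your target lies one elongation cycle beyond yeast's own 28:0. If you chose GAL1 induction for 48 hours, you could expect about double the very long chain fatty acids and no 30:0. You would waste the labelled galactose, and might blame the genes.

For maize pairs, the expression regime can determine whether that extra cycle happens, though the reason isn't known. Use the whole combination that gives it: both genes behind the constitutive GPD promoter on high-copy plasmids, selective glucose medium, and 72 hours at 30°C. Choose a wild-type diploid with its native elongase intact. Rehearse with unlabelled glucose in two such strains, including empty-vector and single-gene controls, and don't give up on a blank from one host. Order the labelled glucose once the pair gives a peak matching a 30:0 standard.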